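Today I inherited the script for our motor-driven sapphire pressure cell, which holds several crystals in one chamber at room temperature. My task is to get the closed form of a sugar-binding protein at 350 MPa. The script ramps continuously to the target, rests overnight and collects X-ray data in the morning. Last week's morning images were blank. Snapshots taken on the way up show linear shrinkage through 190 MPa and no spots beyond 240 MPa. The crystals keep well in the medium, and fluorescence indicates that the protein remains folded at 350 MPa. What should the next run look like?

The script already spends a night waiting, but it does so after the crystals have lost their order. I need to move that night earlier.

The loss at 240 MPa could mark the closure itself, with open and closed molecules jumbled in one lattice. Time at a lower pressure may let the lattice go on to change cooperatively. Loading extra crystals offers little protection, because they all share one pressure history.

I will load fresh ones and program a stop at 160 MPa, two-thirds of the failure pressure and still on the linear stretch, for 14 hours. Fainter spots there must not trigger an abort. The script will then verify the pressure, add up to 50 MPa every ten minutes until it reaches 350, and expose once pressure and unit cell stop drifting.

I should tell the group that this approach rests on a single crystal form of another protein, and that the step rate is untested. I will look for retained diffraction and a kink in the volume curve, possibly upward. If the images are blank again, I will reload and lengthen or shift the stop.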